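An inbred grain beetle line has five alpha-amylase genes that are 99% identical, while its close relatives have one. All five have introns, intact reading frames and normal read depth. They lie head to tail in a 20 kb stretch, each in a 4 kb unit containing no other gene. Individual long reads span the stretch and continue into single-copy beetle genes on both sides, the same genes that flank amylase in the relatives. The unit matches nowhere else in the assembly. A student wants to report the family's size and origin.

**1. When can near-identical genes give a misleading count of host paralogs, and is this such a case?**

They can mislead when a large DNA virus carrying a host-like gene is integrated many times, so that the gene is annotated once per insertion. Introns, intact frames and normal depth would not exclude that. The sign is similarity extending through neighboring genes, sometimes for hundreds of kilobases, in a unit that also encodes viral proteins.

Here the repeated unit is already known. It is 4 kb long, holds only amylase, and sits between single-copy beetle genes at the ancestral position. These copies are in ordinary host sequence, so there is no larger element to reconstruct.

**2. How should the student confirm the count?**

The usual checks are enough. First, rule out uncollapsed haplotypes. A single read comes from one DNA molecule, so five copies along it cannot be alleles of one another. Second, confirm that the spanning reads contain the same number of units as the assembly. Normal depth supports this, since collapsed copies would raise coverage and false duplicates would lower it. Third, check each gene model for a complete coding sequence and the catalytic residues. The student can then report five host genes per haploid genome in this line.

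**3. How should their origin be described?**

Align the five coding sequences with the relatives' genes, build a gene tree, and reconcile it with the species tree. A head-to-tail array where relatives have one gene supports tandem duplication, with a net gain of four copies. That need not mean four events, because unequal crossing over can add several units at once. The high identity fits recent duplication, although gene conversion can also keep older copies alike, so any date should be cautious. The student should report a tandem expansion of the beetle's own amylase family.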